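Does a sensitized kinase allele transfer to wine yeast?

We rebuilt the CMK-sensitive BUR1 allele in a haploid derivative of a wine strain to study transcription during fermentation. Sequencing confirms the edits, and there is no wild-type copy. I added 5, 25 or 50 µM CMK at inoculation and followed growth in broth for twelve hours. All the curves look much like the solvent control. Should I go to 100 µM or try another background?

What stands out is that you dosed once and then measured for twelve hours. In laboratory strains, Bur1 inhibition in broth starts wearing off after roughly one cell cycle, so your curves may mostly describe recovery. Even 50 µM can fail to arrest a responsive strain. New kinase synthesis combined with loss of free drug is the suspected cause.

Move the test to agar, where sparse cells have a large drug supply and can remain blocked for days. Pour YPD with 10 µM CMK, plus controls with 0.1% DMSO. Spot density-matched, threefold dilutions of the edited strain and its wine parent, down to single colonies. After two to three days at 30°C, a responsive strain should grow much worse on CMK than on DMSO, with the parent unchanged.

In broth, assess Rpb1 linker phosphorylation before and 15 minutes after adding 20 µM CMK. For longer treatments, try redosing both strains every 20–30 minutes. Experience differs between labs and may not carry over to wine yeast, so check your own window with blots through 90 minutes.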